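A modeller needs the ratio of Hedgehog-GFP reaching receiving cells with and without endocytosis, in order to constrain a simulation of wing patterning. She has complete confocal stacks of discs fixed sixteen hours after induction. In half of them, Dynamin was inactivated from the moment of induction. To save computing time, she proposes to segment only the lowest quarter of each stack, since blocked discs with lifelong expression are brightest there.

A cropped count equals the total count N multiplied by the fraction f lying basally. Her ratio would therefore be (N_blocked/N_unblocked) × (f_blocked/f_unblocked), which is correct only if those fractions match.

Lifelong expression cannot establish either fraction, because its signal combines old and new protein at a greater total dose. Starting expression with the block removes the old pool and yields apically biased puncta without basal accumulation. Thus f_blocked is probably small, although its value is not established.

She should segment every plane, check depth in XZ views, and use whole-depth particle counts for the ratio.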